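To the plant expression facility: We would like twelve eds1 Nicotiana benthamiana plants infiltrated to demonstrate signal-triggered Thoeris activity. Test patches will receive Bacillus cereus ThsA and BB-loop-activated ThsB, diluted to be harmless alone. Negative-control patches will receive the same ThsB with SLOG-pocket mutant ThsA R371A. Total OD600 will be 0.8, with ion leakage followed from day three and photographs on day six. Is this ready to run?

Thank you for the details. Your only negative control is a variant trusted to lose one property and keep the rest. Because a domain often supports several properties, such variants can mislead. In the equine viral protein Rev, a substitution intended to prevent self-assembly also disturbs nuclear localization, confounding tests of RNA export.

For ThsA, the extra consequence happens to be activation. Expect your R371A patches to die, making a working system look like nonspecific toxicity.

The SLOG domain appears to hold back the NADase in addition to recognising the signal, so pocket mutants must be considered possible gain-of-function alleles. Before we start, please replace that control with wild-type ThsA plus catalytic-glutamate mutant ThsB, and add ThsA N112A as the inactive enzyme. If you keep R371A, include it alone beside wild type alone, and sample both for protein and NAD+ at 40 hours. Greater depletion at comparable protein levels would mark it as autoactive.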